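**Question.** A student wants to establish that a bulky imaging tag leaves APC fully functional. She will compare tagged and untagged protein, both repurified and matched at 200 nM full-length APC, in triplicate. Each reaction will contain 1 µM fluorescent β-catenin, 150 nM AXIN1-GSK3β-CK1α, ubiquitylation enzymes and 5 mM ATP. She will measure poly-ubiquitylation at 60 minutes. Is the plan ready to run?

**Model answer.** Unequal amounts of intact protein would be the usual objection, but the preparations are matched for full-length APC.

The weakness is that full function will be inferred from one generous condition. Where there is capacity to spare, much can be lost before the outcome changes. A mildly weakened bacterium, for example, can kill insects as well as its parent does at a fully lethal dose, probably because it still swamps their defences.

Here the spare capacity lies in the AXIN1 complex, whose uninhibited kinases drive so much ubiquitylation that different forms of APC look alike. A harmful tag could pass in all three replicates.

She should first slow GSK3 in every comparison tube, using about 5 µM CHIR-99021 at 5 mM ATP and stopping at 30 minutes. Empirically, this lowers the APC-independent reaction most and gives roughly sixfold stimulation. She should add a no-APC tube, confirm that window with untagged protein, and report the tagged protein's gain over baseline as a fraction of the untagged gain.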